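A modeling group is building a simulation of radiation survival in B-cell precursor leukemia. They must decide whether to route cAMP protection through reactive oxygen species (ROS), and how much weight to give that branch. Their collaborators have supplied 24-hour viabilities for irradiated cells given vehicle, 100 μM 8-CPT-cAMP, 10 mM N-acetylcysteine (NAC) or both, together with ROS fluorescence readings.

Most people would assign the ROS branch whatever share of protection disappears with NAC. To see why that fails, consider how viability arises.

For treatment t, let U(t) be viability without radiation and K(t) the fraction of those cells that radiation kills. Irradiated viability is I(t) = U(t) × [1 − K(t)], so K(t) = 1 − I(t)/U(t).

A low I(both) can therefore reflect either greater radiation killing or a low U(both). Here U(both) is low: at these doses, expect NAC with 8-CPT-cAMP to kill a third or more of unirradiated cells. Each is tolerated alone, so U(NAC) gives no warning. ROS readings cannot settle the matter, because ascorbate also scavenges without causing this apoptosis.

Even dividing by a measured U(both) is insufficient. The survivors of a toxic interaction are stressed and selected, and cannot be assumed to respond normally to radiation. The branch needs new data.

1. Measure U for vehicle, agonist, ascorbate and both. If the pair kills clearly more than either component, replace the scavenger.
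2. Treat 4 × 10⁵ cells/mL with 100 μM ascorbate for one hour, add 100 μM agonist, and irradiate 45 minutes later. For REH cells, 10 Gy is suitable.
3. Obtain I and U for all four treatments by propidium iodide exclusion at 24 hours.
4. Verify suppression of treatment-induced ROS with CellROX Green two hours after irradiation. Include 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate.
5. Calculate protection as P₀ = K(vehicle) − K(agonist), and protection during scavenging as P₁ = K(ascorbate) − K(both).

If ROS falls and P₁ stays near P₀, the data argue against the branch. If both ROS and protection fall, include it provisionally and confirm with a second compatible scavenger. P₀ − P₁ is only a rough guide to its weight, since scavenging may be incomplete.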